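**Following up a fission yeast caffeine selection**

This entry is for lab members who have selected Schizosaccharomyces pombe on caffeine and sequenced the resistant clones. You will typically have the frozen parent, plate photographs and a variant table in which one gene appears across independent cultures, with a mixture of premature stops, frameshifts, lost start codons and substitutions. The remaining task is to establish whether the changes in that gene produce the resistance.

1. **Pick several observed alleles.** Include a missense change and an apparent null. Even a severe-looking mutation may leave residual or altered function.

2. **Make each exact change in the parent, at the native locus.** Preserve all other coding and regulatory sequence, and give the wild-type control any marker insertion you use. This step takes priority over all other construction. A deletion can be sensitive where the evolved alleles are resistant, so testing it alone can discredit the correct gene.

3. **Spot tenfold dilutions side by side.** Include the parent, each reconstruction, its evolved clone and a deletion if available. Use the exact caffeine medium from the selection, plus unstressed medium to reveal general growth defects. Do not substitute another drug or a pathway reporter, because a deletion can agree on those and still reverse on caffeine.

4. **Judge sufficiency and equivalence separately.** An allele is sufficient if its reconstruction matches the evolved clone. It is equivalent to a deletion only if those two also match on caffeine. A sensitive deletion does not rule the gene out.

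5. **Backcross the evolved clone for independent evidence.** Two resistant spores per tetrad indicate one locus. Sequence separate pools of about twenty resistant and twenty sensitive spore clones. Causal or tightly linked variants should approach 100% and 0% of reads respectively, while unlinked passengers stay near 50%. If a reconstruction fell short, look here for other contributors.

6. **Score the heterozygous diploid.** Maintain it with complementing markers and compare it with matched diploids. This tests dominance, but a recessive allele need not be a complete loss.

Evidence for reversals is limited, and their frequency and mechanism are unsettled. Deletions often do mimic disruptive alleles. Use one freely once step 4 shows equivalence, or when complete loss is your actual question.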